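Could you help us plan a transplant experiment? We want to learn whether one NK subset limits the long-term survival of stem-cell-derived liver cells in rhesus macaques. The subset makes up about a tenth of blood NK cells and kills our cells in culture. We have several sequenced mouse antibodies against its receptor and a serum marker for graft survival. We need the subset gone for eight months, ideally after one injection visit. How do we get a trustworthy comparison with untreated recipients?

A rushed experiment could credit NK depletion for survival actually caused by immunosuppressants added to protect a vectored antibody. You may well not need them for that purpose. Expectations of rapid clearance by anti-drug antibodies (ADA) owe much to HIV antibodies with extreme somatic mutation. A basic mouse-rhesus chimera can last for the period you need, without the affinity risk of replacing its frameworks.

Begin with a small pilot before transplanting anything. Choose a strong binder with few departures from its germline, and preserve both variable domains. Put them on rhesus constant regions, making the heavy chain IgG1 with LS half-life substitutions and a C-terminal tag. Order a cassette containing the CMV enhancer/chicken beta-actin promoter, a furin-P2A junction between chains, and three miR-142 target sites in the 3′ untranslated region. Screen native against codon-optimized versions of each chain, and make sure the most productive pairing still recognizes the receptor.

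Exclude monkeys with AAV9 antibodies or any target allotype that fails to bind. Administer AAV9 intramuscularly, splitting 3 × 10^12 genome copies/kg among six sites, and give no immunosuppression.

Provisionally, expect almost complete loss from blood in a fortnight and somewhat less in tissues. Follow serum antibody and ADA alongside the counts. Sit tight through a minor ADA peak in the second month. Framework changes or drugs deserve consideration when ADA keeps rising, antibody crashes, and the subset comes back.

Include liver samples, using the tag to detect surviving coated cells. Also examine CD8 T cells carrying the receptor, since their removal could itself prolong transplant survival.

I am extrapolating from a single antibody, used where SIV might have blunted ADA, so let your healthy pilot animals establish durability. If depletion holds, compare transplant survival against control-vector recipients, keeping all other treatment identical.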